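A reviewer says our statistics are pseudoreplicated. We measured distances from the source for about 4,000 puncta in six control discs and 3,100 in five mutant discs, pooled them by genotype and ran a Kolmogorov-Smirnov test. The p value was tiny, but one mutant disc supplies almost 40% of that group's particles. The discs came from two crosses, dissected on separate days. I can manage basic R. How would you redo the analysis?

The reviewer is right: puncta within a disc aren't independent, so I would reanalyse with six control and five mutant values.

- Calculate each disc's median distance, which gives the heavily sampled disc equal weight. If range is your question, choose the 90th percentile beforehand.
- Fit `fit <- lm(median_distance ~ genotype + day, data = discs)` and report the genotype effect with `confint(fit)`. This needs both genotypes on both days. If each had its own day, the effects are inseparable and you need new crosses.
- Plot every disc, coloured by day, and check that the effect survives omitting the dominant disc.

A mixed model with disc as a random effect also works, but adds little here. A third independent cross, with both genotypes dissected together, would strengthen your reply more.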